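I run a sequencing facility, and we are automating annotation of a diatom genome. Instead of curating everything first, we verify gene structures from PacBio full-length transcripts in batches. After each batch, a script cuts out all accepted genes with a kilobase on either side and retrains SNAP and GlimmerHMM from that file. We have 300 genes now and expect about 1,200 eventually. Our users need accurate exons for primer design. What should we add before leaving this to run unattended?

Make the script choose a flank length separately for each program at every retraining. Have it export identical genes with 250, 500 and 1,000 bases per side, recalculate exon positions, verify that none was lost, and build all six models.

A fixed kilobase looks harmless because the exons never change. Yet it can take as much as ten points or so off SNAP's exon scores, enough to swallow the gain from your later batches. GlimmerHMM may be indifferent or slightly better with it. The penalty can grow with the training set, so today's tie would settle little.

Permanently withhold one chromosome for testing and another group of genes for tuning. Predict across the tuning chromosomes, and score between each tuning gene's start and stop codons. Select on the fractions of true and predicted exons that match exactly, because whole-gene scores can hide the difference.

These effects are not established for diatoms, so resample the training genes to see whether the winners hold. Score the test chromosome once, after the last batch.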